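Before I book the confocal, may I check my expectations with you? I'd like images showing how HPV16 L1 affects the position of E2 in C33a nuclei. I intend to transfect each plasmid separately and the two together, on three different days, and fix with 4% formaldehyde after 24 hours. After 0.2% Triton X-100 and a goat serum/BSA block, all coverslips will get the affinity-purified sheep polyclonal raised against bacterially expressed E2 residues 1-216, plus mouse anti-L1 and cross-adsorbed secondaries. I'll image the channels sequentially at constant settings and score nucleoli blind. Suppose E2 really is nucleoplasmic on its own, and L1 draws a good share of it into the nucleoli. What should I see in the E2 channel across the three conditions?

Your sheep antibody recognises E2's N-terminal region, so the channel should follow E2 wherever it goes, with nucleoli appearing as dark holes when it stays out of them. Could a polyclonal also recognise something nucleolar and mimic recruitment? A host protein would light up in untransfected neighbours and E2-only cells too, while binding to L1, or something L1 induces, would show on the L1-only coverslips. You're staining and imaging all of these identically, and the antibody is affinity-purified, so off-target binding is a poor explanation for signal that needs both plasmids.

With E2 alone, then, I'd expect diffuse or finely granular nucleoplasmic staining in transfected cells, with dark nucleoli. With L1 alone, you should see only background, even in strongly L1-positive cells. With both, those holes should fill in, matching or outshining the remaining nucleoplasmic signal and probably overlapping L1. Cells on that coverslip expressing only E2 should keep their dark nucleoli.

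Your blind scores should show more E2-positive nucleoli after co-transfection on each of the three days. Go ahead and book it.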